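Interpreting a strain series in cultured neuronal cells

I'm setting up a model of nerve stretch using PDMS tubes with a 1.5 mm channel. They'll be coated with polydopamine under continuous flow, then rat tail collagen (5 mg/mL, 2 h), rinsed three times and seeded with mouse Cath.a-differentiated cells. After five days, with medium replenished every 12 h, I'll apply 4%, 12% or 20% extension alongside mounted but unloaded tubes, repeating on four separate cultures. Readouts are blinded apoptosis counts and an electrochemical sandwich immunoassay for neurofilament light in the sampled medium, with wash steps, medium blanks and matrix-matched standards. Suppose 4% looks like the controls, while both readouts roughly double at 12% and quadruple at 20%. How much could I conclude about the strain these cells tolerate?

I first wonder whether stretching could damage the coating and mimic mechanical injury. Polydopamine can crack, and released dopamine or oligomers could be toxic or electrochemically active. But the film is thin, largely insoluble and covered with collagen, and three rinses plus about ten medium changes should remove most loose material. Cracking would have to release a toxic dose, probably micromolar or more as a rough estimate, from that well-washed film. I think that is unlikely. The immunoassay washes also remove soluble interferents before measurement, and sensor interference couldn't explain the apoptosis counts.

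Next I consider the narrow channel, which holds only about 18 µL per centimetre. Nutrient depletion could stress the cells, but PDMS passes oxygen well, the medium is replaced regularly, and unloaded tubes share those conditions. This might affect baseline sensitivity, but it wouldn't readily produce a graded response to extension.

I also ask whether the cells experience the strain I apply. Attached cells should broadly follow the wall, although neurite orientation, slack and slippage can reduce their share. That affects the exact cellular strain without changing the order of the treatments, so I would report tube extension.

I would conclude that stretch causes graded injury, with no detectable damage at 4%, clear damage at 12% and more at 20%. The onset of detectable injury therefore lies between 4% and 12% applied extension for this loading rate, duration and sampling time. Testing 6%, 8% and 10% would narrow it. I couldn't claim that 4% causes no functional or delayed harm, or that the same limit applies to intact nerves.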